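A piece of porous bone-repair ceramic can sit among red blood cells for an hour and leave them intact. By the next day it may have ruptured a large share, possibly through released ions or rising pH. The conventional short test ends before the damage appears.

Cultured mouse brain slices pose a similar problem. Slices that overproduce prion protein degenerate quickly after infection, whereas normal slices take months. An endpoint adapted from the former finds no neuron loss in the latter. The mechanisms differ, but in each case an inherited observation period turns "not yet" into "never".

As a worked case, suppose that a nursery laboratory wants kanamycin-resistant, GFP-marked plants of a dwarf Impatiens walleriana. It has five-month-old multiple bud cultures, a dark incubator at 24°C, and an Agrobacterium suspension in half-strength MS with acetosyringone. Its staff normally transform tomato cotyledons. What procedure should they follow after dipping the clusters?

The staff will be inclined to carry over an interval that suits their usual material, and any slower material will then be underrated. Their customary two or three days of co-culture correspond to the hour-long blood test, and the clusters to the normal brain slices. Little or no fluorescence would follow, and the variety might be abandoned.

The analogies cannot supply the right interval. It is a particular, unexplained fact that these clusters need six or seven days, after which about 30% express GFP. Waiting also carries a hazard of its own here, because the bacteria keep multiplying. The staff should therefore pipette off the suspension and set ten clusters in each 100 mm dish on filter paper, without agar, moistened with only 40 µL of inoculation medium. After six days in the incubator, with checks for drying and overgrowth, they should transfer them to multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin.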